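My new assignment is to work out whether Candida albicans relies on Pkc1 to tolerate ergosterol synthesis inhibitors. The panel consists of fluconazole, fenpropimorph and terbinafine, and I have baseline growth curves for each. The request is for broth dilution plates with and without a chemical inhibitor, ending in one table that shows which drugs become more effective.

It would be tidy to use cercosporamide throughout, given its relative selectivity. But my terbinafine row could then be falsely negative. Cercosporamide can fail with that drug even though genetically weakening Pkc1 sensitizes cells, and it is reported to protect hypersensitive mutants. I therefore need staurosporine for terbinafine. Either compound will serve for the other two, but a common pathway guarantees nothing about a pairing.

I'll titrate staurosporine in doublings from about 5 to 1,000 ng/mL and keep the top dose that spares around 90% of growth. Paired gradients will get 48 hours at 30°C. Then I'll scale blank-corrected OD600 to the corresponding antifungal-free control and compare the concentrations giving 80% inhibition.

The incompatibility rests on little direct evidence, and its mechanism is unsettled, so I'll examine every pairing myself. Enhancement of micafungin would only tell me that an inhibitor is active. Improved growth at inhibitory antifungal doses, or rescue of a hypersensitive strain, would tell me to change inhibitors. Since staurosporine has many targets, any positive stays provisional until confirmed genetically.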